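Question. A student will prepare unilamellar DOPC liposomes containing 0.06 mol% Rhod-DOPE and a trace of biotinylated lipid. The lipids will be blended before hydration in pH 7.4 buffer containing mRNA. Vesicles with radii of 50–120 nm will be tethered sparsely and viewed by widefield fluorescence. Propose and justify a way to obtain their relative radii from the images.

Model answer. Self-quenching might seem a threat to any brightness measurement, but it is negligible at so low a dye fraction.

The more basic assumption is that a probe distributes like the molecules it represents. A charged attachment can defeat this by creating an attraction that the parent lacks. Thus, in MC3 nanoparticles, premixed Rhod-DOPE gives a signal proportional to volume, probably because it joins the RNA and cationic lipid in the core during acidic assembly.

Such behaviour requires a lipid-filled interior to hold the dye. A unilamellar liposome has only aqueous solution inside, and DOPC supplies no net positive charge to condense the RNA. The probe therefore stays in the single bilayer, whose amount of lipid grows with area.

The student should integrate each spot, subtract background, and take the square root of intensity ratios to obtain radius ratios.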